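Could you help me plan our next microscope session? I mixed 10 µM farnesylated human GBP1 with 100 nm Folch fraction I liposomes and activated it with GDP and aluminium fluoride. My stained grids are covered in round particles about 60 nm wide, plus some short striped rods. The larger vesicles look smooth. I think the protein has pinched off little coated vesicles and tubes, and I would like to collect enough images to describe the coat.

Such images arise when GBP1 buries its farnesyl groups in its own polymers, the favoured outcome with Folch. Your circles and rods are probably free discs and stacks. Remake the liposomes from brain polar lipid extract, or add 25% cholesterol. Extra charge from phosphatidylserine or PI(4,5)P2 won't help. Also stain a reaction without liposomes, where the same particles should appear. Labs report mixed results, so check your batch: before collecting, require both a roughly 28 nm fringe around vesicles and increased protein-to-lipid FRET on activation.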